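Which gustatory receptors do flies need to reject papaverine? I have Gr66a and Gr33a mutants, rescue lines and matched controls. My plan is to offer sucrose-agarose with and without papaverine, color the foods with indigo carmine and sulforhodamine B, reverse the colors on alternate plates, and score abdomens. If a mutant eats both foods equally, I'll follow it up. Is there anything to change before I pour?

An abdomen gets its score from whatever dye was eaten and is still visible when you look. Reversing colors balances dye preference only if both labels remain detectable from both foods, and papaverine food appears to make indigo carmine less visible over time. The size and speed of that loss are uncertain.

Consider a mutant that no longer rejects papaverine. If blue from that food disappears, a fly that sampled both foods reads as having chosen plain sucrose, and one that ate only papaverine reads as empty. You could pass over a real receptor requirement because the mutant seems to avoid normally. Pooling with an equal number of unaffected plates merely halves the error.

So drop the reversal. Use sulforhodamine B at 0.5 mg/mL in the papaverine food and indigo carmine at 0.25 mg/mL in the plain food throughout. That ties color to food, so also give each genotype separate plates of red versus blue sucrose to estimate its dye preference. Then compare mutants, rescues and controls under that single arrangement.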